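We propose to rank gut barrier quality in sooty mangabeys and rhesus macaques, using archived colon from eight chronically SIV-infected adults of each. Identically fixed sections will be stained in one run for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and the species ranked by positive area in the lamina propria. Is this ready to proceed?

Review: Batch variation is the obvious objection, but common fixation and a single run answer it.

My concern is that unlike groups share one scale. When a score has a second contributor, whichever group has more of it is wrongly singled out. Yeast that simply grow slowly gain little volume before committing to division, and so seem to lack a brake on it.

Here, retention and resident cells add to the staining caused by leakage, so sound mangabey colon could be ranked as leaky. That is only a suspicion for mangabeys. However, healthy African green monkeys exceed healthy rhesus on both markers, and match some chronically infected rhesus, despite intact epithelium and nearly LPS-free peripheral nodes.

These stains alone cannot rank species. Please add uninfected animals of each, and report change from their baseline. Measure the percentage of damaged epithelial length with claudin-3, and stain axillary nodes for LPS and E. coli.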